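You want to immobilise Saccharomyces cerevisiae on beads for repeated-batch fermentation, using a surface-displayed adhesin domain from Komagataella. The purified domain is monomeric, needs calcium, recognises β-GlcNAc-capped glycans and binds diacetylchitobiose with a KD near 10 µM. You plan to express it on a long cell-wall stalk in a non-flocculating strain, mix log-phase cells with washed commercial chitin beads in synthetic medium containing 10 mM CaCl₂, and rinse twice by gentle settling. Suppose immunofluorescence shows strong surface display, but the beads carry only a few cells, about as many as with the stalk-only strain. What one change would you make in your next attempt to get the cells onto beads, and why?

Strong surface staining tells me that the adhesin is exported and accessible to antibodies, yet it adds no attachment over the stalk alone. Staining does not prove folding, but a yeast adhesin domain passing through another yeast's secretory pathway has a good chance of folding properly. The long stalk should clear the wall, and 10 mM calcium should be ample even with some complexed by the medium.

Could the affinity be too weak? A single 10 µM interaction would be brief, but many acting together should hold a cell through two gentle settling rinses. Glucose in the medium is an unlikely strong competitor for a GlcNAc-selective site. So I wonder whether the beads allow many bonds to form at once.

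Recognition of GlcNAc-capped glycans suggests a pocket that takes the terminal, non-reducing sugar, with calcium coordinating its free hydroxyls. Every molecule of diacetylchitobiose offers such an end. Chitin has the same linkage, but nearly all its residues lie inside long, packed chains, each with only one non-reducing end. Many of those ends will be buried or in pores that a yeast cell cannot enter. Beads that work well for proteins binding along chitin chains could therefore look almost bare to this adhesin.

If that is right, more display, calcium or mixing time would do little. Partial hydrolysis of the chitin could create ends, but it is hard to control and may weaken beads that must survive repeated batches. Attaching the known ligand to a stable support addresses the shortage more directly.

I would replace the chitin with cross-linked agarose beads densely carrying diacetylchitobiose, coupled through its reducing end on a spacer so that terminal β-GlcNAc faces the cells. I would keep everything else the same, including the stalk-only comparison, and add one tube with excess free diacetylchitobiose to check that attachment is blocked specifically. I am fairly confident that scarce chain ends are the problem and that loading will improve, although this remains an inference from the binding specificity until the new beads are tried.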